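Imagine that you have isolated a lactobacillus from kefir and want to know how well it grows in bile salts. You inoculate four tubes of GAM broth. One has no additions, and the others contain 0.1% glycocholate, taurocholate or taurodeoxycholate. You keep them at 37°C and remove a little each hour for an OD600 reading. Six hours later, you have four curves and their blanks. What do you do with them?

Serial readings depend on a culture staying liquid enough to sample. That can fail in GAM with 0.1% glycodeoxycholate, which on limited evidence can gradually solidify. With that compound, you would use 0.05% and check that it pipettes throughout the six hours. But look at our labels. None of these tubes contains it. Taurodeoxycholate has the same deoxycholate core, yet it is usable at 0.1%, as are the other two salts. So carry on. Subtract the blanks, divide each treated reading by that hour's control, and multiply by 100 to get relative turbidity.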